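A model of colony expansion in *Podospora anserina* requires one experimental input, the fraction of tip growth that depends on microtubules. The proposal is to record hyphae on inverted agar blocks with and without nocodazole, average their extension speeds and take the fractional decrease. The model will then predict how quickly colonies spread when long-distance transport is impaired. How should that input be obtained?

Let normal tips grow at speed v and tips without microtubules at speed u. The desired fraction is D = 1 − u/v. Suppose, for simplicity, that a proportion p of treated tips keep their bundles and their normal speed. The treated mean is then pv + (1 − p)u, so the apparent fraction is (1 − p)D. If half keep their bundles, the estimate halves. Speeds alone cannot separate p from D, so the bundles must be observed.

Nor can p be assumed small. With this fungus and mount, bundles withstand doses through 175 µM, yet are rapidly and almost wholly lost at 350 µM. The contrast hasn't been put into numbers, and it varies between laboratories, so it needs checking locally.

Apply 30, 100, 175 and 350 µM to a tubulin reporter strain on the same blocks, viewing several depths immediately and 15 to 30 minutes afterward. Select the lowest effective dose, with a washout recovery test if that is 350 µM. Take v from matched DMSO controls and u exclusively from bundle-free tips, record the number omitted, and give the model 1 − u/v.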